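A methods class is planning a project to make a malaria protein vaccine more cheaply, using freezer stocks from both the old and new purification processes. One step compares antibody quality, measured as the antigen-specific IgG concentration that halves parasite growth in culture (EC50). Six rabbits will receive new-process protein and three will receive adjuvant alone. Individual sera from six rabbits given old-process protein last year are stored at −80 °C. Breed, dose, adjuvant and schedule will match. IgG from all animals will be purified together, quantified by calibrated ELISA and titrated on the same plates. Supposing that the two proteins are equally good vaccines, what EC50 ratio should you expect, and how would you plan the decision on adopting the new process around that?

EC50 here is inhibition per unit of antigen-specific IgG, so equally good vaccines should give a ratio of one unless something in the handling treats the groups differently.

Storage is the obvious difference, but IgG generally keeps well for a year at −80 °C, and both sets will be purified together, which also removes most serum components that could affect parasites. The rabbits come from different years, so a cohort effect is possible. Would anything in the design remove it? Normalising to specific IgG corrects for how much antibody a rabbit makes, but not for its affinity or the share aimed at inhibitory epitopes. Those could vary with litter, infection history or adjuvant lot, none of which is fixed by matching breed and schedule. Shared plates would simply measure such a difference faithfully, and adjuvant-only rabbits have no specific EC50 with which to reveal it.

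Every old-process rabbit belongs to one cohort and every new-process rabbit to another. A shift shared by cohort mates would neither average out nor widen the confidence interval, so it would look exactly like a process effect. I cannot give its size or direction, but equal proteins need not give a ratio near one against the archive, and a worse protein could look equal.

There is old-process protein in the freezer, so I would randomise one batch of rabbits, six to each protein and three to adjuvant alone, and immunise them together. Only for that comparison do I expect a ratio near one. Last year's sera would run as a separate reference for cohort differences.

Fix a tolerable loss beforehand, say twofold. The new process passes on antibody quality if the upper confidence limit of the concurrent new-to-old geometric mean ratio falls below it. An interval straddling it is inconclusive.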